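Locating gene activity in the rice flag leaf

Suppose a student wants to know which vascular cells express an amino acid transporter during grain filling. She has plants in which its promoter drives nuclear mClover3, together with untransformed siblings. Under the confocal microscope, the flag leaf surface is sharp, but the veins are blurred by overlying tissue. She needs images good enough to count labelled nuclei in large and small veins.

It is tempting to fix the leaf briefly and clear it in ClearSee. However, the tissue can become transparent while its reporter goes dark, and positive cells are then missed. Poor entry of fixative through the leaf surface may be responsible, although this is unproven.

The decisive choice is to match preparation to protein. The student's mClover3 requires both surface scraping and three hours of fixation. For mTurquoise2, mKOκ and tdTomato, 1.5 hours is sufficient. Colour is no guide, since mNeonGreen is also green yet is not adequately preserved by scraping or overnight fixation. It should be imaged alive or replaced.

She should proceed as follows.

1. Keeping the blade wet, scrape its adaxial surface two or three times with a sharp razor.
2. Promptly cut 5 mm segments into 4% formaldehyde, freshly made from paraformaldehyde, containing 0.1% Silwet L-77. Delay could allow a wound response.
3. Hold under vacuum at room temperature for all three hours. Release and reapply it five times at first, then every 15 minutes. Continue even if the segments sink.
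4. Give two one-minute washes in phosphate-buffered saline (PBS).
5. Agitate gently at room temperature in ClearSee, which contains 10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v. Replace it every one to three days. Young leaves take four days, but older ones may need four weeks.
6. Excite at 506 nm and collect at 513–523 nm, confirming that scraping spared the veins.

These conditions rest on limited, qualitative evidence, so a pilot should precede valuable samples. Mount a scraped, living 4 cm piece of a known positive leaf in PBS, scraped side facing the objective. Compare it with freshly fixed and cleared pieces of that leaf at the same settings and depth. Identically treated wild type shows background but cannot show reporter loss. If shallow nuclei dim after clearing, revisit scraping and fixation before counting.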